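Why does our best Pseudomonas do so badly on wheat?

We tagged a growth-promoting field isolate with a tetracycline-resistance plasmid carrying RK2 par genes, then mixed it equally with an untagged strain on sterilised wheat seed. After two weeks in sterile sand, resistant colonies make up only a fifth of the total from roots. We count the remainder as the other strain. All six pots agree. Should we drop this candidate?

Not yet. Wild isolates can shed even par-stabilised plasmids, and your subtraction awards every such cell to the competitor. Half retention would make an equal competitor look threefold worse in every pot.

Grow the tagged isolate alone on wheat for two weeks without tetracycline. Plate nonselectively and patch at least 100 colonies onto tetracycline. If nearly all grow, your counts stand. Otherwise, identify sensitive colonies from the mixture by strain-specific PCR and return your isolate's share to its count. Patching alone cannot tell those cells from the competitor.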